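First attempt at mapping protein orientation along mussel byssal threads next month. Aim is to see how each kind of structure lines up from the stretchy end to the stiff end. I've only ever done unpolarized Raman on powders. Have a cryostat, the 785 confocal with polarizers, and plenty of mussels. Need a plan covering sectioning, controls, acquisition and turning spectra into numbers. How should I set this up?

I'd map longitudinal sections from about five mussels, starting with one practice thread. Keep threads wet, mark the stretchy proximal end, and freeze them straight but unstretched in water, since OCT adds Raman bands. Cut at 10 to 20 µm onto calcium fluoride or quartz, because glass fluoresces at 785 nm, and measure hydrated under a sealed quartz coverslip.

Sample ten positions along each thread, with three core spots each, avoiding the cuticle. Try 20 mW for 60 seconds, repeating one spot to check for damage. Keep polarizer and analyzer parallel and rotate the sample between 0 and 90 degrees, which avoids instrument polarization bias. At a few positions, add 15 degree steps through 180 to catch tilted structures. Use tendon as an aligned control and concentrated BSA solution as an isotropic one.

Subtract a consistent baseline and fit amide I with positions and widths shared between angles. Plot each component's parallel to perpendicular area ratio against fractional thread length, treating mussels as your replicates.

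Aligned collagen and beta strands both give ratios below one, because their carbonyls lie across the chain. Their bands overlap, so check assignments against amide III and collagen's proline and hydroxyproline bands near 855 and 875 cm⁻¹. Expect stronger alignment toward the stiff distal end.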